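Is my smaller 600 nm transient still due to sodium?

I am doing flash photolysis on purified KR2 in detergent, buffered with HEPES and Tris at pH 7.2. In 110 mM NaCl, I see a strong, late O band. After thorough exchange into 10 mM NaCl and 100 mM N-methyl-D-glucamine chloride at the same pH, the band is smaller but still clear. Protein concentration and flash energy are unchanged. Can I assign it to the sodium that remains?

Best answer: Yes. That assignment becomes doubtful when KCl replaces NaCl, because KR2 weakly pumps potassium, which can add a small O signal at around 100 mM. Reports on that effect are mixed, so check it against a potassium-free buffer if you ever use KCl.

Your replacement is N-methyl-D-glucamine, a bulky cation that is not transported. Neither buffer contains potassium, and both pH and ionic strength match. Go ahead and report the band as the O signal supported by 10 mM sodium.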